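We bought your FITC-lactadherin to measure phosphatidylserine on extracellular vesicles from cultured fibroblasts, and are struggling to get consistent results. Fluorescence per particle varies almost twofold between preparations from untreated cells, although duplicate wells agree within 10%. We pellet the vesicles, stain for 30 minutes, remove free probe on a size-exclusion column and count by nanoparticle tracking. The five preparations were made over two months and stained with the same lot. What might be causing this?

The likeliest cause is a varying share of non-vesicle particles, since tracking also counts serum lipoproteins and protein aggregates. Pelleting adds clumping, too. Collect in serum-free medium at matched passage, confluence and viability, and purify by size exclusion instead.

Next comes measurement drift over the two months. Fix the tracking settings, include reference beads and a fluorescein standard, and measure fluorescence and counts on the same eluate. The probe may also have aged, so keep single-use aliquots in the dark, and hold the buffer at pH 7.4 because FITC is pH-sensitive.

To distinguish these, restain and count any saved preparations together, alongside probe-only and unconditioned-medium blanks. If the spread disappears, suspect the assay. If it persists, suspect the preparations or their storage, and try normalising to phospholipid instead.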